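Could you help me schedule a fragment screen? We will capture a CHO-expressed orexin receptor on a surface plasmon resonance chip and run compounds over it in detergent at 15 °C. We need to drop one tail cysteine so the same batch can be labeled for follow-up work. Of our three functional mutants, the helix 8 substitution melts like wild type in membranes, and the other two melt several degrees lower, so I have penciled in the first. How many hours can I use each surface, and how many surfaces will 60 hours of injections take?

Surface lifetime depends on the construct, and your data have not settled that choice. If your favorite removes a palmitoylation site, it could look normal in membranes and fade rapidly in detergent, making late fragments appear inactive. Either of the others might purify almost as stable as wild type. Such reversal is documented for only one receptor, but it is cheap to check.

First, make small preparations of all three mutants and wild type in your final running detergent, with the same ligand and cholesteryl hemisuccinate levels. A G protein activation reaction takes only about 20 ng.

Second, incubate them at roughly 40–42 °C, tuning the temperature so that wild type visibly decays. Put timed samples on ice, subtract assay background, and calculate A(t)/A(0), the share of starting activity left. Cross-check with a ramp of 1 °C per minute. Trust this order even if it contradicts your membranes.

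Third, have wild type and the mutants digested with trypsin and/or chymotrypsin for tandem mass spectrometry. Ask the facility to search for +238.23 Da on cysteine and to leave out reduction and alkylation, as reductant can break the thioester. Being in helix 8 does not establish acylation, and an empty search does not exclude it.

Fourth, keep the modified cysteine and substitute another. Should you be unable to compare purified mutants, let the mapped site decide.

Fifth, leave the N-terminal glycans on. To see what they contribute, compare PNGase F-treated and mock-treated portions of wild type and the acylation mutant.

Finally, follow the winner on a chip at 15 °C in complete running buffer, including any DMSO, with regular injections of a reference ligand. The usable lifetime ends when the response falls too low for you to detect fragments. Divide 60 hours by that lifetime and round up to get the number of surfaces.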